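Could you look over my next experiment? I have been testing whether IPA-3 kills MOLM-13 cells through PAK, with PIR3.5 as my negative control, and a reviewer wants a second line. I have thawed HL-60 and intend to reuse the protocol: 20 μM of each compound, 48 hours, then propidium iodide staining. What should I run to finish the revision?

Recheck PIR3.5 in HL-60 first, because your MOLM-13 experience will not carry over. Expect it to kill most of these cells, far more than IPA-3 does. Run DMSO and both compounds at 5, 10 and 20 μM under your final conditions. If the control is toxic, tell the reviewer, but do not subtract it or infer IPA-3's mechanism from it. Arrange an unrelated PAK inhibitor and genetic depletion now. Also seed both lines equally and compare one-hour drug accumulation in unstained cells: take the rise in mean fluorescence (405 nm excitation, 450 nm emission) over untreated cells, divided by diameter cubed.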